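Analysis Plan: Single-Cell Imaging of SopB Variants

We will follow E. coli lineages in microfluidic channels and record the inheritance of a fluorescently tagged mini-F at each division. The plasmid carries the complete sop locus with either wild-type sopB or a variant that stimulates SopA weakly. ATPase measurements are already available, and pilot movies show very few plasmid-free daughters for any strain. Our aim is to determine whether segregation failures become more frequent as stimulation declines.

Plasmid-free daughters appear when every copy ends up on one side of the septum. Such events can remain rare despite substantial protein defects if the operon is expressed beside its centromere, even constitutively. Imaging does not remove that masking, so we will also film a two-plasmid configuration.

The tagged plasmid will retain sopC without sopAB or a killing system. A compatible low-copy vector will supply each whole operon, and only that vector will be selected. We will first set expression so that wild type stabilizes fully, using empty vector to establish the loss ceiling.

Loss will be the fraction of daughters of plasmid-bearing mothers born without the tagged plasmid. For both configurations, we will report mutant-to-wild-type ratios and plot loss against wild-type activity divided by mutant activity. Attribution to stimulation will require comparable protein levels and copy numbers, with DNA binding, partner binding and self-association preserved.

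Separate supply may enlarge effects by around a hundredfold, although the evidence covers few alleles and we will verify it. That configuration will provide the ranking, and the original will describe natural stability.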